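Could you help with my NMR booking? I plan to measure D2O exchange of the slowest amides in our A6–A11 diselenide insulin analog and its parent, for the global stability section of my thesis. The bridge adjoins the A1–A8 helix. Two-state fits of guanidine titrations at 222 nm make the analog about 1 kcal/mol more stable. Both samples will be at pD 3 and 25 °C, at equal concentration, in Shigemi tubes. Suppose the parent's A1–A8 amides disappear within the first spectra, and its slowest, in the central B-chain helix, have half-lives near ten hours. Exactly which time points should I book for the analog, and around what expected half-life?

The usual conversion says that 1 kcal/mol at 25 °C slows exchange about 5.4 times, turning ten hours into 54. That requires EX2 exchange, and it requires the opening that exposes these amides to be the same transition that guanidine measures. EX2 is likely at pD 3, where chemical exchange is very slow. Insulin association could add protection, though acid and matched concentrations limit that concern.

The shared transition troubles me more. The conversion suits proteins that unfold as one cooperative unit, yet the parent's A1–A8 amides vanish while its B helix stays protected for hours. The segment beside the new bridge therefore opens readily without exposing the slowest sites. The signal at 222 nm pools all the helices, so better packing around that segment could shift the titration and still give a convincing two-state fit.

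Would the B helix benefit? If its amides exchange only upon complete unfolding, it should. But if they exchange through an opening that leaves the bridge's surroundings much the same, the substitution stabilizes the closed and open states alike and cancels out. Tightening an already frayed A helix could then change their rates very little. I think this is more likely than the full fivefold slowing, though my confidence is only moderate. A schedule built around 54 hours could miss most of the decay, and unchanged rates would not refute the titrations.

I would plan around a half-life of ten hours, allowing that it may be somewhat longer. For both samples, book continuous spectra from the earliest possible moment through two hours, where extra A helix protection may show, then points at 3, 5, 8, 12, 16, 24, 36 and 48 hours. As the one precaution, reserve short analog slots at 96 and 168 hours, keeping the tube at 25 °C, and release them if the peaks have nearly gone by 48.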